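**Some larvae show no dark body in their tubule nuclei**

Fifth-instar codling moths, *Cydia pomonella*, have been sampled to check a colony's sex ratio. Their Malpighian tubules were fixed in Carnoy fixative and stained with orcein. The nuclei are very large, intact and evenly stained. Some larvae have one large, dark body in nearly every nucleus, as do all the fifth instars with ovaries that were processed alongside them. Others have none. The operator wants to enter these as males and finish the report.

**Likely cause:** These larvae are males. The body is sex chromatin, which forms from the many W chromosome copies in a female's polyploid nuclei. Males have no W.

**When absence misleads:** In some moths, the body changes as the animal develops. *Lobesia botrana* females have a distinct one in the third instar, a minute one or none in the big nuclei of the fifth, and fragments as adults. A clean negative from a late larva of that species could be either sex, so younger larvae or gonads are needed.

**Why the usual reading holds here:** These are codling moths, in which the body stays large and single at high ploidy. The females of the same stage on the bench show that this is also true of your colony and staining run.

**Action:**

1. Look across many intact nuclei for each larva, so that a speck of stain or one damaged cell does not decide the call.
2. Use the slides from larvae with ovaries as your reference for the size and appearance of the body.
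3. Enter larvae that consistently show it as female.
4. Enter larvae whose nuclei are well stained and consistently lack it as male.
5. Divide the number of females, F, by the number of larvae scored, N. Give F/N with an ordinary binomial confidence interval if it is meant to represent the whole colony.
6. State the species, instar and reference animals in the report. The references are what support the calls, whether or not the ratio comes out near 1:1.

**Follow-up:** This batch needs no further dissection, rearing or numerical correction. If the procedure is later extended to another species or stage, check it against animals of known sex at that point, since even close relatives can differ.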